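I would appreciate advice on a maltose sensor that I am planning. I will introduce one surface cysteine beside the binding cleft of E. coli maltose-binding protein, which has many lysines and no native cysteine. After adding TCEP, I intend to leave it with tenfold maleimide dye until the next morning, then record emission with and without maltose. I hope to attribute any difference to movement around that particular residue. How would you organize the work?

Maleimides react with amino groups as well as thiols, so your overnight mixture could become fluorescent with no free cysteine at all. It might even respond to maltose while telling you nothing about your chosen residue.

TCEP does not guarantee a free thiol, either. The T70C mutant of cytochrome b5 remains a disulfide dimer after it, although DTT reduces that dimer. My own suspicion falls on the conditions of the TCEP treatment. Your mutant may not dimerize, but I would begin this way.

Give it 10 mM DTT for half an hour at room temperature, and desalt carefully so that DTT cannot use up the dye. Check samples from before and after on a nonreducing gel, looking for essentially pure monomer afterward. Label straight from the desalting column with five equivalents for two hours. Wild-type protein treated alongside should stay nearly unlabeled. If your yield disappoints, troubleshoot reduction and desalting without prolonging the reaction.

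Finally, have a tryptic digest searched by tandem mass spectrometry for dye on cysteine, lysines and the amino terminus. Take only a preparation labeled exclusively on cysteine into the maltose experiment.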